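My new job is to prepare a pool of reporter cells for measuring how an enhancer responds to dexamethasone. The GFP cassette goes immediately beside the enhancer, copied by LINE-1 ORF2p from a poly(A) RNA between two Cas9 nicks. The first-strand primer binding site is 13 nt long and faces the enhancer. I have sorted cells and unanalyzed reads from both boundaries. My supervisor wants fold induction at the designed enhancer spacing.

I cannot assume that green cells have that spacing. ORF2p favors poly(A) and extends mismatched primers, apparently starting on the tail, so about half of my enhancer-side junctions could be altered even if the far side is nearly perfect. Before dosing, I will divide indel-free reads by all quality-passing reads at each boundary, keeping large indels. If tail-derived insertions dominate, I will rebuild with both binding sites near 30 nt, hoping for roughly 80% clean at similar yield. Going to 50 nt risks fewer insertions. Those figures are thinly supported, so I will recheck both boundaries.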